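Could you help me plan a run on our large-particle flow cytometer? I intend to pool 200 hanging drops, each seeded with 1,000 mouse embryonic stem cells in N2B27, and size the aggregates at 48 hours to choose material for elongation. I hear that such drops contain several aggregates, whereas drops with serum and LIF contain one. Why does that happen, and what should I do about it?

You have heard correctly. Expect several unequal aggregates per N2B27 drop within two days. Which difference between the media is responsible is unknown, so I cannot point you to one ingredient that would fix it.

The same cells in N2B27 form one aggregate in a round-bottomed well. Confinement and cell movement probably bring them together there, though simply settling and sticking may suffice. Seeding number and differences between runs could also contribute to the contrast, so the vessel itself is not proven superior.

Your cytometer will see a pool with no record of which drop supplied what. To interpret a run from drops, you would need these steps.

1. Photograph about ten intact drops at 48 hours. Measure the aggregates and calculate the mean count per drop, k.
2. Predict the yield as 200 × k × the fraction recovered. The average aggregate will have started with at most 1,000/k cells.
3. Set the debris gate from the photographs. This matters most on your instrument, because a gate designed for 1,000-cell aggregates may reject real, smaller ones, exaggerating both size and uniformity. Even four equal spheres would each have only about 63% of the expected diameter.
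4. Compare the event count with your prediction. A large shortfall points to loss, fusion in the pool or an overly strict gate.
5. Report the counts per drop together with the complete size distribution.

Since your real aim is elongation, though, I would grow the material in non-adherent, round-bottomed 96-well plates. Count the suspension and begin near 300 cells per well, because large aggregates lose organisation or produce multiple outgrowths. The best number is uncertain, so allow for adjustment between 200 and 800. Keep each aggregate in its own well to prevent fusion, check diameters by microscopy, and treat with CHIR99021 from 48 to 72 hours.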